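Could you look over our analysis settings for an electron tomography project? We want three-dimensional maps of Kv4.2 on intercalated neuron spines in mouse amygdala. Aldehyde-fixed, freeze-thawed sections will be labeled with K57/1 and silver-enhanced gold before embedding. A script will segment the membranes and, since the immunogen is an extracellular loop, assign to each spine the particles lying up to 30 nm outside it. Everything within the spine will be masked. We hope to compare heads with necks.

Remove that mask before you process anything. K57/1 puts its gold on the cytoplasmic side in aldehyde-fixed amygdala intercalated neurons, despite being raised against a loop predicted to face outward. Tomography images the same labeled material, so your script would erase a spine's real signal and might credit it with gold from inside an adjacent profile.

First, have the script report a signed distance from each particle to the nearest plasma membrane, retaining both directions and recording which profile contains the particle. Review a few tomograms by eye to verify those assignments.

Next, feed it three pilot sets: wild-type tissue with K57/1 at 2.5 μg/ml, Kv4.2 knockout tissue treated identically, and wild-type tissue with the C-terminal antibody at 1.6 μg/ml. Plot the distances for each. An inner peak that drops out in the knockout, with a distribution over the cells like that of the C-terminal label, is specific signal.

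Set your acceptance window around that validated peak, lock the settings, and use them for both heads and necks.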